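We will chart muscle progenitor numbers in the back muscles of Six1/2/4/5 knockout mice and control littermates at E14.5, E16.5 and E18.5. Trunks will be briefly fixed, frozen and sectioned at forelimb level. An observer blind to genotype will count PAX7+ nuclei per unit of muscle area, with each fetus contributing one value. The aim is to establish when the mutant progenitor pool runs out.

Include cold acetone in a staining pilot before collecting any counts. Anecdotally, it reveals PAX7+ cells in E14.5 quadruple knockouts that citrate retrieval misses, even when littermates stain well. Citrate alone could therefore date the loss too early.

Dissect both genotypes identically, including skin removal, and fix in 4% paraformaldehyde at room temperature (15 minutes at E14.5, 30 at E18.5), matching times between genotypes at E16.5 too. Run the pilot at E14.5, because these cells truly decline and are undetectable in mutant back muscle by E18.5.

Give adjacent 10–12 µm sections citrate (pH 6, 95°C for 15 minutes, 20 minutes of cooling), acetone (−20°C for 10 minutes, 10 minutes of air-drying), or both. Block in 0.5% Triton with 5% horse serum, and include no-primary controls.

Why would citrate fail only in mutants? The cause is unknown. Their cells may contain less PAX7, or fixation through the skin may alter antigen preservation or access.

If an acetone treatment reveals extra specific nuclei, adopt it for both genotypes, and otherwise retain citrate. Record the pool as exhausted only where an independent progenitor marker agrees.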